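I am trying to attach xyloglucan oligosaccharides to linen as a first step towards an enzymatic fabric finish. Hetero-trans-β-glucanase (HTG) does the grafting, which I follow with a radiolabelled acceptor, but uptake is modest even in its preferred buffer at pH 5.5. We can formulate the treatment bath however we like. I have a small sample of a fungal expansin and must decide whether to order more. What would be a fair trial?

A fair trial varies pH from the outset, because an expansin can look useless exactly where the enzyme works best. Bacterial EXLX1 tends to add little to HTG at 5.5, something at 6–6.8 and most at 4.5. That knowledge is narrow, and your fungal protein may peak elsewhere.

Prepare baths at 4.5, 5.5, 6.0 and 6.8, confirming each value in an unlabelled mock mixture containing the protein storage buffers. For every bath, wet three 20 mg swatches with 0.4 µg expansin each and three with its buffer. Add HTG and acceptor, and incubate at 22°C for a period that a pilot shows is linear in all four baths. Stop with formic acid, remove ungrafted label with alkali, rinse, dry and count.

After subtracting inactivated-HTG blanks, calculate fold stimulation and absolute gain for each bath. If one responds, check that the gain grows with dose and that expansin alone yields nothing. Before ordering, compare your best combination with HTG alone at 5.5, since multiplying a slow rate may still leave less finish on the cloth.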